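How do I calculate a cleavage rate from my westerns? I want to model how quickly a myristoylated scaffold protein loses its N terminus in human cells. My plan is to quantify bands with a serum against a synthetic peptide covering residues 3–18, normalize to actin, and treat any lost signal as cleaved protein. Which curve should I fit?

Band intensity reflects both the amount of protein and how well the antibody binds it. In short Plasmodium calpain fusions, Gly2-dependent acylation blocks an N-terminal peptide serum while the protein stays intact. Treat your scaffold as at risk, because your curve could count acylation as cleavage. Put YFP on the C terminus of wild type and a nonmyristoylatable G2A mutant, then blot both with anti-GFP and your serum. Clearly less serum signal per unit of tag in wild type reveals undercounting. Fit your rate to the conversion of full-length tagged protein into a shorter tagged product.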